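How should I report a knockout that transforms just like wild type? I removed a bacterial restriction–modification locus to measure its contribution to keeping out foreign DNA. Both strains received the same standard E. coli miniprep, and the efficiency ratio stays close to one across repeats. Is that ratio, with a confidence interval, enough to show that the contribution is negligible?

Your knockout lost its methyltransferase along with its endonuclease, and your miniprep is methylated. Other barriers therefore need not cancel in the ratio. Losing host methylation can turn on a Type IV nuclease that attacks methylated incoming DNA, leaving transformation as poor as before. How frequently this occurs is unknown.

The decisive measurement uses a mutant lacking only endonuclease activity. With plasmid whose sites are unprotected, fold restriction equals that mutant's transformants per microgram divided by the wild type's. Compute the interval on the log scale. Calling restriction negligible requires a narrow interval around one.

Next, give all three strains the same plasmid prepared from E. coli, wild type and the full knockout. If the full knockout accepts its own preparation far better than the wild type's, suspect another barrier. Restoring just the methyltransferase during competent-cell growth should then help only the methylated preparations, relative to an empty-vector control. If both mutants behave alike across sources, your original comparison was adequate.

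Until then, report unchanged net transformation, with the system's contribution undetermined.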